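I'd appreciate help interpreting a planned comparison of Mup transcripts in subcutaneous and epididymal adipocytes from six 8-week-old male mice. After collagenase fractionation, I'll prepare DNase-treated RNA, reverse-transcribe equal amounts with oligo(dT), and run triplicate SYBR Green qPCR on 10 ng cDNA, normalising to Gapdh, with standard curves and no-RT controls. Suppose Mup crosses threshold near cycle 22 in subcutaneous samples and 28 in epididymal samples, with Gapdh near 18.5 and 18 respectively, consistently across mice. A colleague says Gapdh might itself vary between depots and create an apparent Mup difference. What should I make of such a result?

Let's put the numbers up first. Mup minus Gapdh is 3.5 cycles in subcutaneous adipocytes and 10 in epididymal adipocytes. We have a gap of 6.5 cycles, or about 90-fold if amplification is close to doubling.

Now we can size up your colleague's concern. Gapdh can vary between depots, but it would have to differ about 90-fold to create this result. We loaded equal RNA, and it differs by half a cycle, or about 1.4-fold. If we drop normalisation altogether, Mup still differs about 64-fold. Could lipid carryover, DNase handling or degradation before oligo(dT) priming have reduced the epididymal cDNA? Any large general loss would delay Gapdh too, yet it comes up slightly earlier there.

Next we look at the collagenase, which also exposes living cells to a warm, stressful incubation and leaves some stromal cells among the floating adipocytes. Both depots go through it, and its most marked effects are on stress and inflammatory transcripts. We would need about six extra half-lives of Mup decay in one depot during a short digest, or a very Mup-rich contaminant consistently floating with the other. Neither is likely with clean dissection and washed adipocytes.

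Finally, SYBR Green reports any double-stranded product, and the many Mup genes offer plenty of genomic template. DNase and the no-RT controls cover that, while primer dimers are an implausible source of a depot-specific signal at cycle 22. Background near cycle 28 would only make us underestimate the gap.

We should read this as a real, large enrichment of Mup transcripts in subcutaneous adipocytes, roughly 90-fold relative to Gapdh, with the exact value corrected using your standard curves. Gapdh variation could shift that estimate modestly but cannot explain the difference. Unless the primers distinguish the closely related genes, we report it as Mup family expression.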